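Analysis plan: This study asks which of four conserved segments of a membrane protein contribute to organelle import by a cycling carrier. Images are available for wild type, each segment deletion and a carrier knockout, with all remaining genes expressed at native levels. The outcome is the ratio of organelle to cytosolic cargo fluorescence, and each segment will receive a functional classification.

Classifying these images alone could label a useful segment dispensable, because surplus carrier can sustain delivery despite failed recycling. We will therefore retest normal-looking deletions with carrier reduced roughly tenfold, adjusting until wild type still imports normally and confirming matched levels by immunoblot. A deletion that then impairs dependent cargo while sparing an independent cargo will mark its segment as required when carrier is limiting. We will also compare organelle-pellet with total carrier at native expression to look for trapping. Normal-looking deletions will remain unresolved until retested.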